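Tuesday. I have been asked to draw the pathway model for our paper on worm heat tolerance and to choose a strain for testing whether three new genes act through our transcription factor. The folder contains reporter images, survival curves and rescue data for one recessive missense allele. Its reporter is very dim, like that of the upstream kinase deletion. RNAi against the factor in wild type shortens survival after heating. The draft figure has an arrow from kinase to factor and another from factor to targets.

Both jobs assume that this allele amounts to having no factor. Do I know that? A protein that represses until the kinase acts, and has become stuck, would also give a dim reporter. Normal protein could outcompete it, explaining the recessiveness and rescue. The RNAi survival curves cannot decide, because absent protein and stuck protein both prevent induction. If I guess wrong, the arrow misleads and every cross inherits the mistake.

First, and above all, I will knock the factor down in the missense strain. I need wild type in parallel, empty vector for each, and a check of depletion. I will score the reporter apart from survival. If the signal returns, the mutant protein is causing the defect. I should expect heat tolerance to rise only toward that of a null.

Second, I need two independent nulls. I can make deletions or, if knockdown restores the signal, mutagenize the strain and look among bright revertants for stop codons within the gene.

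Third, with m for our allele, I will compare m/m, m/+, m/null, null/+ and null/null against wild type. Finding both m/m and m/null worse than null/null would establish harmful activity, however healthy m/+ looks. If m is never worse and good knockdown fails to revert it, I can call it loss of function.

Fourth, I will measure several endogenous targets in nulls and wild type, heated and unheated. Lost induction earns the arrow. Normal resting levels would not exclude repression, since resting kinase activity may already relieve it.

Fifth, I will combine the factor and kinase nulls. If basal expression recovers, and a wild-type factor transgene lowers it again, I will add a repression bar for the unsignaled state. The double should resemble the factor null. Weaker recovery would suggest another branch from the kinase.

The three new genes get crossed to a null. Meanwhile, the link from factor to targets stays unsigned.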